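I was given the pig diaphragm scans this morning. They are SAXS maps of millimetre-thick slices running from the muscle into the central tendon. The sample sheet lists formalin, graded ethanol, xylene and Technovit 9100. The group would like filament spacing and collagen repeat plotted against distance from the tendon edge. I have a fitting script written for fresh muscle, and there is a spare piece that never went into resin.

My instinct is to anchor everything on the tendon because it is tough, but toughness says nothing about whether diffraction survives embedding. This resin can abolish collagen's peaks and keep the myofilament pair. I cannot reason from ethanol alone either, since that treatment removes the muscle peaks.

The script's windows must move first. I expect spacings about 30% smaller, so q rises about 1.4-fold and my starts become 0.25 and 0.43 nm⁻¹. I will refine those on summed equatorial sectors, then give each pixel two Gaussians and a background, with loose position and width limits. If the centres differ by a factor near √3 and the scattering runs across the fibres, I will plot d = 2π/q, labelled as processed spacing.

The collagen plot is conditional. I will sum meridional profiles and look at q = 2πn/D for D around 64–67 nm. If nothing appears, I will report the period as unmeasurable, without implying disease.

The basis for this is a little bovine material, so I should scan the spare piece to locate any loss.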